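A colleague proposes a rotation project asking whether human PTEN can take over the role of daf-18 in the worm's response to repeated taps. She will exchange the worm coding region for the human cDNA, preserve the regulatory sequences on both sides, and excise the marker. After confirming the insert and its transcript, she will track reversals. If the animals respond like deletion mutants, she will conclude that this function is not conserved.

That conclusion would not follow. In her design, correctly inserted and transcribed PTEN can mimic a deletion, although the protein can at least partly substitute at single copy. She should use the daf-18 promoter, GFP::T2A, in-frame PTEN with a stop codon and the unc-54 3′ UTR, followed by a selection cassette that stays in. The element responsible for rescue is unknown, so she should adopt them all. I recommend building that strain and comparing its tap responses with wild type and a matched null on the same day.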